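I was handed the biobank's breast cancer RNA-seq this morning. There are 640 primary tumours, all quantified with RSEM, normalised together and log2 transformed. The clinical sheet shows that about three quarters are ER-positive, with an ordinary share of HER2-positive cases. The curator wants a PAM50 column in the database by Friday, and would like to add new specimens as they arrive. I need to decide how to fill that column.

What matters most is that my final centring gives each subtype an equal vote and uses all 640 tumours. For every gene, I will take its mean within each subtype, add those means and divide by the number of subtypes. I must not weight by group size, or the luminal cases will dominate.

Could I just use medians from a big random draw that is 60% ER-positive? Those medians would look precise, but plenty of tumours sit almost midway between two centroids, and a tiny nudge sends them across. Around 5% of my column would change with the seed. Averaging the subtype means should leave nearer 1%.

I need labels to get those means, so my order of work is this:

1. I draw 200 tumours, 120 of them ER-positive, comfortably above the minimum of 50–100, and subtract their gene medians from every sample.
2. I give all 640 a temporary label by highest Spearman correlation with the centroids, and confirm that no major subtype is missing.
3. I return to the uncentred log2 matrix, calculate the subtype means and average them equally. Normal-like stays out of that average if it is rare or vanishes in some runs.
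4. I subtract the result from the uncentred matrix and call the subtypes again.
5. I run the whole thing under ten seeds and count matching calls for each pair of runs. Anything that still moves, or has a close runner-up, gets a flag.

I will store the reference so that new specimens can be called singly, even without ER status. They must go through our exact RSEM and normalisation pipeline, so FPKM files won't do.

I should also tell the curator that my reruns test repeatability within this cohort, not biological truth. Calls made elsewhere with another reference might differ from mine for about a tenth of tumours.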